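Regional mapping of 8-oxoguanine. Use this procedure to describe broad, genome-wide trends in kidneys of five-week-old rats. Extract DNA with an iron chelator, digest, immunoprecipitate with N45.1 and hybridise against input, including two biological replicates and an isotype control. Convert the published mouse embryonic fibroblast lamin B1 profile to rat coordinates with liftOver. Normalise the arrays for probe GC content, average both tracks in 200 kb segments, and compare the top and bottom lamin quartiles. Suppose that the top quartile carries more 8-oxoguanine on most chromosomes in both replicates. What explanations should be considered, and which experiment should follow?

Let's start with the borrowed map, since we are using mouse fibroblasts to stand in for rat kidney. Some lamina contacts vary by cell type, but many large, gene-poor domains are conserved across tissues and mammals, and 200 kb segments tolerate small coordinate errors. Misassigned segments would mostly blur our quartiles and weaken the contrast. They are unlikely to create one across most chromosomes.

Next we ask whether preparation or base composition could draw the pattern. The chelator limits oxidation during extraction, input and GC normalisation address hybridisation bias, and the isotype control checks nonspecific capture. Lamina domains are also AT-rich, so uniform artificial oxidation of guanine would tend to give them fewer lesions per fragment, opposite to our result.

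That leaves us with more damage forming or less being removed. Peripheral DNA might meet more oxidants arriving from the cytoplasm, or compact, rarely transcribed chromatin might be repaired more slowly by OGG1. Position, compaction and low gene density travel together, so the association alone cannot make the lamina the cause.

We can reasonably read this as relative enrichment of 8-oxoguanine in lamina-associated regions, with slower repair the likelier explanation. Next we should map wild-type and Ogg1-null mouse kidneys, using an oxidised DNA spike-in for scale and kidney lamin B1 mapping alongside. If unequal repair creates the contrast, losing OGG1 should raise damage most in interior regions and flatten the quartile ratio. If the ratio persists as total damage rises, we would favour unequal formation.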